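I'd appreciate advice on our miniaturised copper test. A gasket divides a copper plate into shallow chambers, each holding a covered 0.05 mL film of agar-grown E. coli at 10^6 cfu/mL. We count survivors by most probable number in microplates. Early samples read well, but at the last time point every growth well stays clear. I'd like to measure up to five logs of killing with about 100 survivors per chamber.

A growth well turns cloudy only if it receives a survivor, and each chamber supplies density × volume × 10^(−R) survivors, where R is the log reduction. At five logs, your loading leaves half a cell on average. To leave 100, load 2 × 10^8 cfu/mL.

A binding estimate would suggest that so many cells must mop up the copper. However, your chambers are still wet films on metal, where R appears largely unchanged between 10^5 and 10^9 cfu/mL.

Collect the extra cells from agar into 1/500 nutrient broth, and retain your sampling times. Growth method and exposure have far more influence than density, and liquid cultures would be harder to kill. Calculate R as log10(control count / copper count), with time-matched inert chambers.

The supporting data are few and experience elsewhere is mixed, so check your device. At an early time point, run 10^6, 10^7 and 2 × 10^8 cfu/mL together from three independent cultures. Regress R on log10 density, checking that the slope's confidence interval excludes any important change. Treat all-clear samples as lower bounds on R.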